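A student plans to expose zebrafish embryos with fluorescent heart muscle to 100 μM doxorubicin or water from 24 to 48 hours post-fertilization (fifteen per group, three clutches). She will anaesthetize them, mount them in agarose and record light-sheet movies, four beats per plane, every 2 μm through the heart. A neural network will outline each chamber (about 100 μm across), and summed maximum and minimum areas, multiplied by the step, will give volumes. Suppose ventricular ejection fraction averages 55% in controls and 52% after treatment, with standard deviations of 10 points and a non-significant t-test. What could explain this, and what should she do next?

Summing slice areas estimates volume well when the outline changes little between slices. A 100 μm chamber sampled every 2 μm gives about 50 sections, so spacing should contribute an error of roughly a percent or less. That error is also shared by both groups and partly cancels in the ejection fraction, so finer steps would not uncover a hidden effect.

The likeliest explanation is that this exposure changes ejection fraction little by 48 hours, or by less than she can resolve. With fifteen per group, the standard error of the difference is about 3.7 points. The 95% interval runs from roughly a 10.5-point fall to a 4.5-point rise, which argues against severe impairment but allows a modest one. Uptake may be limited, or injury may take longer to develop.

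She should report that interval, account for clutch, and extract heart rate, stroke volume and cardiac output from her existing movies. Next she should run a dose series to 72 or 96 hours with a positive control. Detecting a five-point fall with 80% power would need about 64 embryos per group.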